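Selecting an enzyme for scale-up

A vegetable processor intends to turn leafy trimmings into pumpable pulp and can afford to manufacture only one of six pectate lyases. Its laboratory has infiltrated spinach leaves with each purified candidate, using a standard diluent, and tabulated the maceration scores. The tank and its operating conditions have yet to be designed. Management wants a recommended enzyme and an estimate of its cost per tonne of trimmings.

The cost estimate inherits any error in the ranking. Scores obtained in one diluent favor enzymes suited to its pH, so the cheapest candidate to use may be sitting at the bottom of the table.

Rebuild the ranking before costing anything. Assay each lyase on polygalacturonate with calcium at 235 nm, across overlapping buffers from about pH 3.8 to 10. Dialyze it into the phosphate-free buffer where it works fastest and remains stable. Infiltrate at matched protein and calcium levels, starting near 0.4 mg/mL protein, alongside its own final dialysate and an inactivated control. Over the following hours and days, credit only softening beyond those controls. Because few enzymes have been examined this way, repeat the standard diluent in parallel to see how much it mattered.

Next, take the leading enzymes, each at its chosen pH, to real trimmings and find the dose that pulps them. Cost per tonne is grams of enzyme per tonne multiplied by price per gram, plus the cost of pH adjustment. If engineering later fixes the tank's pH, compare the candidates again at that value.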